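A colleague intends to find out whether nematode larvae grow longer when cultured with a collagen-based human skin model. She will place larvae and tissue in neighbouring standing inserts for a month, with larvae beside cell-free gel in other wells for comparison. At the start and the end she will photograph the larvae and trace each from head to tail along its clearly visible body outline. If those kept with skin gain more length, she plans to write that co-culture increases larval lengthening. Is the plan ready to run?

The length comes from tracing each animal's own visible outline, and that settles the main question a reviewer would have.

Over several weeks beside a collagen-based skin model, larvae can acquire a covering of cells and matrix even in a separate standing insert. Labs differ in what they find, so anyone whose conclusion relies on separation should check it in their own wells. That would apply if she were measuring growth by total DNA or collagen, which would count incoming material along with the larvae. It would also apply if she meant to claim that the skin acts without contact.

Her plan does neither. Anything attached to a larva lies outside the traced body and adds nothing to its length, so a gain in length belongs to the animal. Her proposed sentence credits co-culture as a whole, which is accurate whether the influence arrives through the medium or through touching cells. The gel wells provide the comparison she needs.

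She should run the experiment as written and credit any added length to the larvae.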